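When you find nothing, how do you know that nothing happened? Worm biologists test whether a DNA-unwinding machine has assembled by blocking its removal and looking for it later, in mitosis. But a machine that was built and never switched on can be missing too, possibly because it falls apart. You must watch the start of replication to see it.

Immunologists have a similar difficulty. In mixed blood cultures, low oxygen lowers natural killer cells' interferon response on day three. By day seven the comparison has flipped, probably because the dividing controls lose output. The mechanisms differ, but each time the original difference expires before the measurement.

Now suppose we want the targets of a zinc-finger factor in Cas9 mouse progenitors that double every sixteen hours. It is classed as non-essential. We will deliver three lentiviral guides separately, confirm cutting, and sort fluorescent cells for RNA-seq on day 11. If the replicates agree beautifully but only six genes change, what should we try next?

Our day 11 is the worm's mitosis, or the immunologist's day seven. Losing the factor starts a response, and then many generations pass unseen. Here we suspect the edited culture itself of drifting: cells that kept the function may take over, or knockouts may find a way round the loss. We don't know which. Either way, we could dismiss a factor with hundreds of targets, and our replicates would agree because they had all faded together.

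So move the harvest forward. A response that is large on days 3–5 can be gone by about day 7, even in sorted cells with a non-essential gene targeted. Reports from different labs conflict, so check it yourselves. Sample days 2, 3, 4, 5 and 7 against same-day controls, measure frameshifts or protein each time, and take the earliest reproducible signature. If you can afford just one harvest, choose day 4, or day 2 for an essential gene. Until then, report those six genes as an inconclusive result.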